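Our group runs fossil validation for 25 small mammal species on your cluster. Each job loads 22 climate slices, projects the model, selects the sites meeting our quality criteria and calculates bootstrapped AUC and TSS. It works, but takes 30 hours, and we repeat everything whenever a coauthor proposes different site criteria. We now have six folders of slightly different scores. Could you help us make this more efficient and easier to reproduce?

I'd split the job so that projection happens once and only the scoring is repeated, since changing the site criteria doesn't change the predictions.

In the first stage, extract the climate at every candidate site for all 22 slices, including sites you currently reject. Predict directly on that table and save one row per species, site and slice. You only need full rasters for figures or background sampling, and any background predictions can be saved too.

In the second, join the site metadata, filter and bootstrap. Put each set of criteria in a named row of a configuration file, so that a coauthor's suggestion means adding one line. This should take minutes if projection is the bottleneck, which timing one species will confirm. If bootstrapping dominates, use 200 replicates while exploring and 2,000 for the final results. Either stage can run as a job array across the 25 species.

In R, targets will rerun only what has changed and renv will record package versions. Snakemake is a good alternative for mixed languages. Fix the seeds and write one results table recording the criteria, site counts, TSS threshold and Git commit.

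Reproduce one existing folder as a check, then recreate the other five as configurations. Agree on the primary criteria on scientific grounds, and the rest become your sensitivity analysis.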